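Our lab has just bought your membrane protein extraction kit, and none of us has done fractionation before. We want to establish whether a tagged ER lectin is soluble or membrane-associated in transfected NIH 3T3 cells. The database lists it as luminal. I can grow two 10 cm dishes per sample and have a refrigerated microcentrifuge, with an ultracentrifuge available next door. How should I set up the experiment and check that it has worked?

Use the kit as a first pass, but add a sodium carbonate extraction. A soluble luminal protein is enclosed by ER membrane, so it can land in a kit's membrane fraction without being attached to it.

Harvest 24 to 48 hours after a modest transfection, and process one dish with the kit. Break the other's cells in 0.5 mL cold 10 mM HEPES pH 7.4, 250 mM sucrose and protease inhibitors, using about 20 passes through a 27-gauge needle. Check breakage under the microscope and clear at 1,000 g for 10 minutes. Split the supernatant into three and pellet at 100,000 g for an hour at 4 °C.

Resuspend the pellets in buffer alone, fresh 0.1 M sodium carbonate (about pH 11.5) or buffer with 1% Triton X-100. After 30 minutes on ice, spin again and blot equal proportions of input, supernatant and pellet, TCA-precipitating dilute samples.

It has worked if PDI and calnexin both pellet in buffer, carbonate releases mainly PDI, and Triton releases both. A lectin following calnexin is probably integral, while one pelleting in Triton may be aggregated. Carbonate release means soluble or peripheral. To separate those, open fresh vesicles with about 0.1% saponin at neutral pH, where a soluble lectin should leave with PDI.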